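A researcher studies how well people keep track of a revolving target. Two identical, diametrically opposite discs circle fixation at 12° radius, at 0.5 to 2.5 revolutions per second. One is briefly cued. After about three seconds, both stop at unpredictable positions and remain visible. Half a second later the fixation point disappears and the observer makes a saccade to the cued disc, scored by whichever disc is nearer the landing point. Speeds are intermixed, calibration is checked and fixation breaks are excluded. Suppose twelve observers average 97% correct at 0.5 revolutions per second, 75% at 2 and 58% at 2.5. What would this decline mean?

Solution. Start by converting the scores. With two discs, guessing gives 50%, so if observers either retain the target or guess, the retained fraction is twice the accuracy minus one. That gives about 94% at 0.5 revolutions per second, 50% at 2 and 16% at 2.5. The task is to identify which stage fails as speed rises.

The response is the first candidate, because saccades to moving targets suffer from latency and extrapolation errors. Here, however, the discs have been stationary and visible for half a second before the signal to move. They are 24° apart, so a landing would have to miss by at least 12° to be assigned to the wrong one. Ordinary saccadic scatter is far smaller, and the required movement is the same at every speed.

Next consider whether the display itself makes identity ambiguous. Even at a 60 Hz refresh rate, the fastest disc advances only 15° around the circle per frame, well short of the 90° at which the two possible matches become equally close. Each location is crossed five times per second at most, slowly enough for the visual system to resolve the passing discs. Aliasing and flicker fusion therefore cannot plausibly account for nearly chance performance.

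Finally, consider strategy and state. Unpredictable stopping positions prevent observers from inferring the answer from the starting point, excluding fixation breaks removes pursuit, and intermixing speeds spreads fatigue and calibration drift across conditions. The 97% score shows that the instruction, the short memory delay and the scoring all work when the motion is slow.

What remains is the ability to lock attention onto one of two identical moving objects and keep it there. The decline can be read with good confidence as a speed limit on covert attentional tracking, with the 75% threshold at about 2 revolutions per second for this display. Observers increasingly lose which disc was cued, and the saccade faithfully reports that loss.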